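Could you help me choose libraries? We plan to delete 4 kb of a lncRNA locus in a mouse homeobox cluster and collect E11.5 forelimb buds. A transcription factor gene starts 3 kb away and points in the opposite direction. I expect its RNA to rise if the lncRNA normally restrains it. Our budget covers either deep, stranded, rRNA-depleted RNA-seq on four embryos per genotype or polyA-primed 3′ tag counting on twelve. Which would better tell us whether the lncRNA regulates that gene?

With only 3 kb between the locus and your gene, a transcript lengthened by the deletion could reach it. Choose the stranded, rRNA-depleted libraries.

Pointing away does not guarantee safety. In mouse embryos lacking two Hotair exons, a short opposite-strand RNA becomes long enough to reach the divergent gene Hoxc11, probably because termination signals are removed while unannotated promoters remain. Your allele needs its own check. Tag counts would estimate a rise more precisely without showing where the RNA started, and polyA priming can miss unstable or non-polyadenylated extensions.

Here is the plan:

1. Collect somite-matched littermates, dissect identically, and control for the strain background linked to the deletion. Confirm that the neighbor changes in this tissue.
2. Plot uniquely mapped coverage for each strand and genotype, continuing through the genes on both sides.
3. Mark every wild-type start and end, including those of faint, unannotated RNAs. Flag any RNA that begins outside your 4 kb and ends inside it.
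4. Follow those RNAs in the mutant. Do they drop to background before the neighbor?
5. Compare normalized counts by strand in windows that both alleles possess. Give most attention to the stretch from each breakpoint to its neighbor, which gene tables omit.
6. Assemble the mutant reads de novo. Use strand-specific RT-PCR or long reads to confirm that any extension crosses the junction and arrives at the gene.

If you have enough depth to see weak RNAs and find no extension, readthrough is an unlikely explanation. If a mutant-only transcript arrives, it becomes a candidate cause, along with loss of a DNA element or of a local lncRNA action. In that case, describe the rise as an effect of this allele and leave normal function unresolved. Make your first follow-up a restored terminator, and ask whether it removes both the extension and the rise.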